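Anyone plating a treated biofilm would expect fewer colonies to mean fewer survivors. However, xylitol can make Streptococcus mutans films harder to disperse, probably through a protein that ties cells to their matrix. Routine sonication then leaves clumps, each expected to form just one colony, so killing would be overstated.

The difficulty is general: a treatment that changes how units group also changes what one counted object contains.

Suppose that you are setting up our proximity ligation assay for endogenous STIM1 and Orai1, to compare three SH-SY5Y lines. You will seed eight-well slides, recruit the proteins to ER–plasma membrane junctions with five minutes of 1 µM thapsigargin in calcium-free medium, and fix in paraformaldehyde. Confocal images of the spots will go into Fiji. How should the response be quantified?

This treatment also draws units together, and whatever cannot be resolved is tallied once. Read protein pairs for bacteria and spots for colonies: the shortfall would be greatest in stimulated cells, and a responsive line could be written off.

Store depletion can make spots larger with no gain in number, possibly because amplification products merge. Elsewhere counts rise, for reasons nobody has tested. Dispersal is no remedy when clustering is the response itself, so establish what works in our hands.

1. Process stimulated, unstimulated and single-antibody controls together, with equal amplification times.
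2. Take unsaturated images with several pixels across the smallest spot.
3. Set one threshold from the single-antibody controls, confirming that unstimulated spots survive it.
4. Run Analyze Particles without watershed, a circularity filter or a tight maximum size.
5. Record count, mean spot area and integrated intensity for each cell.
6. Before comparing lines, name as primary the measure that most reproducibly separates stimulated from unstimulated controls.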